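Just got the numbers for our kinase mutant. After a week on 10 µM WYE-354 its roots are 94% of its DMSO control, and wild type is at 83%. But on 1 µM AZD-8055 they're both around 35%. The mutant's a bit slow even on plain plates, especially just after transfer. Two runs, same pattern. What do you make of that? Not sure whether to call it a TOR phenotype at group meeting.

I wouldn't call it a TOR phenotype yet. My best bet is that the mutant's slow start makes it look resistant. Inhibition by WYE-354 can fade within a day or two on plates, possibly through precipitation, whereas AZD-8055 keeps acting. A root that barely grows during those days would lose little of its weekly total on WYE, yet still respond fully to AZD. Slow growth can also mask a mild, steady inhibition. Dividing by the DMSO total doesn't remove either effect, so look at the raw millimetres too.

The next possibility is a real but modest shift in TOR sensitivity. Your treatments aren't matched in strength, since one inhibits wild type by 17% and the other by 65%, and the AZD dose could be hiding a small difference. Third, the effect could be specific to WYE-354, through uptake, metabolism or another target.

One experiment should largely separate these. Run AZD-8055 at 0, 0.03, 0.1, 0.3 and 1 µM alongside WYE-354 at 5 and 10 µM, keeping DMSO constant and watching for precipitate, which WYE readily forms at higher doses. Put both genotypes on each plate, with about four plates per dose, and include an unrelated slow-growing mutant if you have one. Mark the tips at transfer and daily, and divide each day's growth by that genotype's DMSO growth on the same day. If the WYE ratio returns towards 1, compare genotypes over the same early window, since later days would look alike regardless. The key AZD comparison is the dose that leaves wild type at about 83%.

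If the daily ratios match while WYE is acting, or the unrelated mutant looks resistant too, slow growth is the likely explanation. If the difference persists only on WYE at matched daily inhibition, treat it as compound-specific. If the AZD curve shifts too, you have a TOR lead worth confirming with a second allele or complementation, plus an S6K or RPS6 phosphorylation blot.

At group meeting, show both runs separately and say, "The mutant is slightly less inhibited by WYE-354 but responds normally to 1 µM AZD-8055. I'm testing whether its slow start and a short-lived WYE effect explain that."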